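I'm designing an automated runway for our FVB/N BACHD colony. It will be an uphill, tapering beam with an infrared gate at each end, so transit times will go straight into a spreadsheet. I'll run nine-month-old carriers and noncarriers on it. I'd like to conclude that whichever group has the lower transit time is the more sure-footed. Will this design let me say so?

It won't, however precise the gates are. BACHD mice can cross such a beam ahead of healthy littermates while slipping more, so my spreadsheet could favor the impaired group. Since results vary from lab to lab, I need to establish the direction on this runway at nine months.

I'll mount a camera, score slips, slides, falls and pauses blind, and put the same mice on a rotarod, using two-sided comparisons throughout. A lower transit time will count as surer footing only when errors and rotarod latency back it up.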